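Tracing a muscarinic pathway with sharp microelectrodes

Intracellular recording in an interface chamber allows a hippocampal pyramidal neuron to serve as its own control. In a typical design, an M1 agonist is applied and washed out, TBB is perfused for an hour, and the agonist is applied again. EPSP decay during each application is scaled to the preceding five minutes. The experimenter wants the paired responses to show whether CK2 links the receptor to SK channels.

A lost second response cannot establish that link. CK2 inhibitors can prolong EPSPs independently of SK channels, masking an agonist that still inhibits SK current. Rescaling to the new baseline erases the warning.

Base the conclusion on voltage-clamped tail currents instead. Record before agonist, during agonist and finally in 100 nM apamin. Subtract the apamin value from the other two, then divide the agonist remainder by the baseline remainder. CK2 dependence predicts a fraction nearer 1 in TBB than in vehicle.

Because published findings conflict, check whether TBB alone slows decay in your cells, including after apamin.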